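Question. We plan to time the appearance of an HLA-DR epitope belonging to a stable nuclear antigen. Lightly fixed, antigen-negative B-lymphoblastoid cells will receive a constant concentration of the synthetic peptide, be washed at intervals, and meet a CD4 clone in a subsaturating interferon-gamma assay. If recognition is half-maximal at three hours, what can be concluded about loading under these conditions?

Model answer. Timing begins when antigen is first supplied, which can mislead if an intermediate store has to fill before any output appears.

That happens when a stable nuclear antigen is switched on in living cells: protein must accumulate, adding days. Class II replenishment there is better timed by stripping presenting cells in pH 3.1 citrate/phosphate for 20 minutes on ice, which can clear both MHC classes, and reculturing the survivors.

Here, however, there is no store to fill. The finished peptide is at full concentration from the outset, and fixed cells neither make nor process antigen. The time course can be read in the ordinary way: at this peptide concentration, surface loading reaches the level giving half-maximal recognition in about three hours.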